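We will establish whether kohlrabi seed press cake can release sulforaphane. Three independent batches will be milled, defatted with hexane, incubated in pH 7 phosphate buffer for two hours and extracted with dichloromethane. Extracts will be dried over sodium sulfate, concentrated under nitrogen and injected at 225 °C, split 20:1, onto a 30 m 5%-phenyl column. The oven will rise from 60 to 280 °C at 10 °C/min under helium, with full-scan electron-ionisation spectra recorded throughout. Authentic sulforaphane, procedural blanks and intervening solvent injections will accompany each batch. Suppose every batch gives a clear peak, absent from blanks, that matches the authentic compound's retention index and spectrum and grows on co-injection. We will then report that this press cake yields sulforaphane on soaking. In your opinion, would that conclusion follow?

For this conclusion to be wrong, the peak would have to be another compound, or sulforaphane that came from somewhere other than the soaked cake. Misidentification is unlikely given the agreement in retention index, full spectrum and co-injection. The obvious relatives, sulforaphane nitrile and erucin, differ in both retention and spectrum. Contamination or carryover from the standard should appear in your procedural blanks or solvent injections.

The hot inlet deserves more thought, because sulforaphane partly decomposes there, notably to 3-butenyl isothiocyanate. That would matter if you were measuring yield, interpreting an absent peak or claiming the butenyl compound as a seed product. Here it removes some of the analyte, and you are supposing that a clear peak of the intact compound remains. Likewise, myrosinase damaged by pressing, or diversion of hydrolysis towards the nitrile, would lower the signal without creating a false one.

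Could the analysis itself make sulforaphane from something in the cake? Blanks would miss that, since they contain no precursor. Glucoraphanin can break down on heating, but it is an ionic, very water-soluble compound that should stay in the buffer, with negligible transfer into dried dichloromethane. Erucin could in principle oxidise to sulforaphane, but you add no oxidant and concentrate under nitrogen, so that is a poor explanation for a clear peak in every batch. Some sulforaphane may have formed during pressing or milling and survived the hexane wash. Even so, the cake would still be releasing it on soaking, and your wording makes no claim about when it formed or which enzyme was responsible. Hydrolysis at neutral pH is also just the chemistry expected of a glucoraphanin-containing brassica seed.

I would go ahead as planned. Given the results you describe, I am confident that the conclusion follows and that the risk of a false identification is small. The plausible losses affect how much sulforaphane you see, while your claim is only that this press cake yields it.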